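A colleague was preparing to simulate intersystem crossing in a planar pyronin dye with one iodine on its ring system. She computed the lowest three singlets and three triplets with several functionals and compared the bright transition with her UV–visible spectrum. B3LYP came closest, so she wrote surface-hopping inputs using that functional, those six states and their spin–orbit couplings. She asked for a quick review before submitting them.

Hold the jobs, because the spectrum tests only bright ππ* states. Low ππ* singlets and triplets barely couple. Their strong partners are higher iodine lone-pair nπ* states, whose charge-transfer character lets B3LYP sink them by over 1 eV. Halving a gap roughly quadruples the mixing. Run ADC(2) with enough roots to reach the nπ* and C–I σ* states, match them by orbitals, and discard functionals that badly underestimate them. Try M06-2X and Tamm–Dancoff BHLYP, even if the absorption fit worsens. Then enlarge the trajectories' state list to include those partners.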